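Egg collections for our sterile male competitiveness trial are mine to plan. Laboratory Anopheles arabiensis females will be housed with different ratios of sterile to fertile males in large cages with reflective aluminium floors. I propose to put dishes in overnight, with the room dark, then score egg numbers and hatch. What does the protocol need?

The floors need checking first. In such cages Anopheles gambiae often lay there, possibly for lack of light on the dish, and arabiensis might too, shrinking my counts and hatch samples. I'll clean the floors and inspect after two dark collections, changing nothing if eggs are rare. Otherwise I'll alternate darkness with a dim, all-night lamp aimed at each dish, keeping positions fixed, recleaning floors and counting both places. The lamp's benefit may prove modest. If it does increase the proportion in the dishes, I'll use it throughout, at every male ratio.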